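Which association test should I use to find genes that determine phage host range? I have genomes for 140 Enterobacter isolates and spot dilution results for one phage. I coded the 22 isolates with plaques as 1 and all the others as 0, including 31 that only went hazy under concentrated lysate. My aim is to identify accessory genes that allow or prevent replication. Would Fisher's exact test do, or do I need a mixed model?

Test the 31 hazy isolates for phage multiplication in broth before fitting anything. Their zeros are assumptions. Haze may reflect abortive infection or capsule digestion, but it can also come from productive infection that never spreads into a plaque. With only 22 positives, even a handful of hosts among your negatives could weaken a real association, and your hits might describe plaque formation more than replication.

Add about 0.1 PFU per cell to log-phase cultures and shake for 24 hours at their usual temperature. Count cell-free samples from the beginning and end on your propagation strain. Include that strain as a positive control, plus uninfected isolates and phage without bacteria. Recode an isolate as 1 when log10(end titre / beginning titre) exceeds assay error and the bacteria-free change in two independent, duplicated experiments.

Do not simply flip all 31. Perhaps only a minority will amplify, although evidence on the proportion is thin and only your own titres will tell you. If bench work is impossible, code them as missing. Then use a mixed model to account for relatedness.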